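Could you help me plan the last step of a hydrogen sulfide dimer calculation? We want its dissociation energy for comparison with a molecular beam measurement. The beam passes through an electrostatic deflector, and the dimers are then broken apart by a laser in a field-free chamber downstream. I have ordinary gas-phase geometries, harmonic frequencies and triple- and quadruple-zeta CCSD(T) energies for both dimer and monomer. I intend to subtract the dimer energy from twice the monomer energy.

Your subtraction is the right one, and you already have the necessary files. Ordinary monomer energies become a bad reference when the dimer sits in a strong applied field, because the stabilization of each molecule then masquerades as binding. Your dimers dissociate in a field-free chamber, so the standard calculation describes them.

First, confirm that both structures have no imaginary frequencies and that the jobs share their basis family and frozen-core settings.

Next, extrapolate each correlation energy with (64E₄ − 27E₃)/37, where E₃ and E₄ are the triple- and quadruple-zeta values, and add a well-converged Hartree–Fock energy. The well depth is Dₑ = 2E_monomer − E_dimer.

Then include zero-point energies to obtain the quantity your experiment measures: D₀ = Dₑ − (ZPE_dimer − 2ZPE_monomer). Each harmonic zero-point energy is half the sum of that species' vibrational quanta.

Finally, compare D₀ with the measurement. Allow some uncertainty for the harmonic treatment, since the intermolecular motions of this weakly bound pair are soft and anharmonic. The upstream deflector requires no correction to the dissociation energy.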